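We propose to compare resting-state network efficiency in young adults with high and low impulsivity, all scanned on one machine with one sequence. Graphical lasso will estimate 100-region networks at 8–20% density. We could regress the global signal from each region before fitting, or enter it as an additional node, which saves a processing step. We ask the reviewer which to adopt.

Acquisition differences often trouble group comparisons, but a single scanner and sequence dispose of that concern. The real distinction between your options is whether nuisance removal happens outside a penalty or under it. Outside, the nuisance receives its full least-squares coefficient. Under it, that coefficient may be pulled towards zero, so two procedures that sound equivalent need not be.

With the second option, any extra movement in your impulsive group could survive into the graphs and be reported as altered brain organisation. I cannot say which way it would push efficiency.

Take the first option. An additional global node leaves motion's relationships with graph metrics unchanged, whether it averages regions or voxels, and regression beforehand reduces them. Suppressed edges are a possible reason, and the evidence is still narrow. Nor will graphical lasso protect you unaided: it is motion-sensitive at about 5–25% density, becoming largely insensitive only in denser graphs.

Please specify that the residuals enter the estimator, with regression done either before or after temporal filtering. Keep an unregressed analysis, since global regression can distort group contrasts. Model efficiency on group, mean framewise displacement and mean connectivity, noting that this adjustment may remove real effects if movement tracks impulsivity.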